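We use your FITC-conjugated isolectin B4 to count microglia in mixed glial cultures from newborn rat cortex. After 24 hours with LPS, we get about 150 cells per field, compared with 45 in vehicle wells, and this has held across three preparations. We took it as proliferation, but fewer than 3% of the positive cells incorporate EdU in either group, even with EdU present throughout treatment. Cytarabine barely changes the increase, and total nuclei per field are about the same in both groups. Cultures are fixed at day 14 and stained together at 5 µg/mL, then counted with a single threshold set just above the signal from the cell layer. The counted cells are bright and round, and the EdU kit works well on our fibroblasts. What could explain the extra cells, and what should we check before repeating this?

Most likely, the extra cells were there all along and LPS has made them countable. In mixed rat cortical cultures, isolectin B4 stains round, activated microglia brightly, but ramified cells can be barely distinguishable from the astrocyte layer. Your threshold would miss them in vehicle wells, then pick them up as LPS makes them rounder and brighter. Your EdU and cytarabine results argue strongly against proliferation, which would require at least 70% of the final population to be labeled if it explained the whole increase.

I would check the following, in order:

1. Look for missed cells in your existing images. Raise the display contrast in vehicle fields and look for faint, branched cells around nuclei, then recount both groups at several lower thresholds. A shrinking gap supports a detection effect, but lowering the threshold also admits astrocyte background, so it won't give you a reliable total.
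2. Count with an independent marker, since how many cells the lectin misses depends on the preparation. Co-stain spare wells with a nuclear dye and Iba1 or CD11b (OX-42), which label both round and ramified microglia. Add PU.1 if available because nuclear staining is less affected by shape. Count marker-positive cells by hand, blinded, through a short z-stack. Similar totals, with a larger lectin-positive fraction after LPS, would confirm the explanation.
3. If Iba1 counts also rise, check retention and distribution. LPS can change adhesion, so loosely attached microglia may survive washing better in treated wells, or gather in the fields you select. Compare phase images before and after washing, count cells in the collected washes, and sample preset positions across the well.
4. If the extra cells are Iba1-negative, check for dying cells or nonspecific signal. Look for condensed nuclei, and include an unstained well and lectin preincubated with 0.2 M galactose, which should block specific binding. These controls test specificity but cannot reveal missed cells.

For the repeat, include a well fixed at the start of treatment and keep 0.1 to 1 mM calcium in the lectin buffer, since binding depends on it. Use Iba1, CD11b or PU.1 for cell number and report the round, lectin-bright fraction separately, backed by a marker such as IL-6 if you want to claim activation. For now, describe your result as an increase in round, lectin-bright cells.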